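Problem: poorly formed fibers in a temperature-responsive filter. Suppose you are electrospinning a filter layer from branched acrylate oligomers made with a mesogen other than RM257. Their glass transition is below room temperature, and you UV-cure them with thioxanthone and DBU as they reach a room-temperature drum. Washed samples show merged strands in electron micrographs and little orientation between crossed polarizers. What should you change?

The usual response is to keep the collector cool, but that can work against you. In soft, branched RM257 acrylates cured this way, infrared warming improves both fiber shape and mesogen alignment. Whether your mesogen shares that benefit needs a test.

Spin one solution twice, once unheated and once with an infrared lamp holding the drum surface near 50 °C, with all other settings fixed. Wash both mats in dichloromethane and examine each by electron and polarized microscopy, as shape and alignment can fail separately. Lower the temperature if warming does harm, and otherwise keep the lamp on.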